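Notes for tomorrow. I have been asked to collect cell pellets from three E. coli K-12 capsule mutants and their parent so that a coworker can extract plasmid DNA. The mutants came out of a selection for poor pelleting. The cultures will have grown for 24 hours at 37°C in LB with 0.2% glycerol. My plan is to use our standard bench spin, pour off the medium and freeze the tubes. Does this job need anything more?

I remember that these mutants resist pelleting when attached capsule polymer keeps them suspended, and that this is pronounced after 24 hours at 30°C in LB with glycerol. Pouring off the medium then throws cells away. My cultures, however, will have grown at 37°C, where that resistance is absent. I only need cells for DNA, so I am drawing no conclusions about gene expression from their appearance either. There is no reason to add a test spin. I will use the standard spin, pour off the medium and freeze the pellets.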